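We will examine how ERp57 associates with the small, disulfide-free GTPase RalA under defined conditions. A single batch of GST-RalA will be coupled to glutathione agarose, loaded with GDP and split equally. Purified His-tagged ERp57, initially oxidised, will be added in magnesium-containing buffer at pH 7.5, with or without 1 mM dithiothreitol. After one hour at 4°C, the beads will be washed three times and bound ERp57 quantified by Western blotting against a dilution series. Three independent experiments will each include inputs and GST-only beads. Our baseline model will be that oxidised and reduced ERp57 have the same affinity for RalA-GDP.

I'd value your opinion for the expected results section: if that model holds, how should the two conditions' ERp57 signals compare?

Let's start with what a GST pull-down relies on. It suits soluble, folded proteins whose bait stays on the beads and whose complexes survive washing. To compare conditions, we need dithiothreitol to change ERp57's redox state without changing the amount or quality of bait.

Could it damage or release the bait? That would matter for a protein held together by disulfides, but RalA has none, and GST needs none. The glutathione is attached to standard resin through a linkage that dithiothreitol does not cleave, and 1 mM is routine in these buffers. Magnesium keeps GDP bound, and splitting one batch gives us matched bait.

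Could oxidised ERp57 be retained covalently instead? Its active-site disulfides can react with free cysteines on GST or RalA, adding signal unrelated to affinity. However, these mixed disulfides are normally resolved quickly by the neighbouring active-site cysteine, so we expect little accumulation on folded bait in the cold. Our GST-only beads would reveal any contribution from the tag or resin.

We might also wonder whether the antibody sees both forms equally. Once we boil everything in reducing SDS sample buffer, the original redox difference is erased, and the dilution series lets us convert signal to amount.

So, under the equal-affinity model, we expect approximately equal ERp57 signals with and without dithiothreitol, giving a ratio near one after subtracting GST-only background and checking inputs. Provided binding is clearly above background, a substantial, reproducible departure would count against that model.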